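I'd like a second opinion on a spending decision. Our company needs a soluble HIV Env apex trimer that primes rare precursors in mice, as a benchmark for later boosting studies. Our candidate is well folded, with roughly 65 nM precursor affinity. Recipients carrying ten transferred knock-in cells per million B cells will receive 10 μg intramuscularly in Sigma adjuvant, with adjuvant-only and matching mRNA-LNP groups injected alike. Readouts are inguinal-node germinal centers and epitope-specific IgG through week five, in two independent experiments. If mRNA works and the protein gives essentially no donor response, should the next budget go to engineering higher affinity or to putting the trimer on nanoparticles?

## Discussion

What would the mRNA result establish? It would show that the transferred cells are present and can respond to this epitope at this rarity. If the encoded apex matches the protein's, 65 nM is sufficient in at least one format. That weakens the case for buying affinity first. Good folding and two experiments also make a bad reagent or a fluke less likely.

Does it follow that valency is missing? Not yet. If the mRNA encodes a membrane anchored trimer, it gains avidity and hides the distracting base. But it also supplies antigen for days, and the lipid particles are a strong adjuvant for follicular helper cells. The comparison changes several things at once.

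Does injecting both alike make delivery equal? No. Sigma adjuvant is an oil in water emulsion, commonly given to mice intraperitoneally or subcutaneously in fairly large volumes. A mouse muscle takes only a small volume. Depending on the muscle, drainage may favor popliteal and iliac nodes over inguinal ones. With so few precursors, modest local delivery could recruit almost none. Intraperitoneal dosing reaches the spleen, which holds a much larger share of them.

Could you simply be sampling the wrong node? Absent epitope specific IgG would argue against a large hidden response. But it wouldn't tell me whether the same protein could prime by another route. Repeating the experiment repeats that limitation, and the adjuvant control doesn't address it.

Where would I put the money, then? I would fund neither project on this result. I see a substantial risk that the failure belongs to the intramuscular regimen, though I can't be sure a route change will rescue it. First give the same trimer and adjuvant intraperitoneally, beside the intramuscular group, and read donor germinal center cells in spleen and draining nodes. If it primes, you have your soluble benchmark. If it still fails, I would favor nanoparticles, accepting that the benchmark would no longer be a free trimer.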